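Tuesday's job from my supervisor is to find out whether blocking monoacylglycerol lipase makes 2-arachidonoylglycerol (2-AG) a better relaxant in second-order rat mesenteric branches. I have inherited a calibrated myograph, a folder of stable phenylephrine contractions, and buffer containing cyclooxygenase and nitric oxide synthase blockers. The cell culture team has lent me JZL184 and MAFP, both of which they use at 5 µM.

I can't simply borrow their concentration. At 5 µM, either inhibitor might slacken these vessels unaided, and I would mistake that for protection of 2-AG. I'll use 300 nM JZL184 or 30 nM MAFP and wait 40 minutes before adding 2-AG. Covalent block builds during the wait, so that should be enough. The evidence for exactly where direct relaxation begins is slim, so my first contracted segments will get just inhibitor or vehicle, for as long as a curve lasts. If the inhibitor trace sags further, I'll dilute again. More phenylephrine would only hide the problem.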